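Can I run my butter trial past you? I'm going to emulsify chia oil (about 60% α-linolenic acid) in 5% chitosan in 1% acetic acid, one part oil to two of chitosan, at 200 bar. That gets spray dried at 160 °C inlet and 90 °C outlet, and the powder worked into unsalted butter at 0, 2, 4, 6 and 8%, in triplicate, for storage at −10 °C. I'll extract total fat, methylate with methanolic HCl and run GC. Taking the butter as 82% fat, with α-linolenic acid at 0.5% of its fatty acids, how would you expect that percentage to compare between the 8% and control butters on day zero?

I'd expect roughly 2.5% α-linolenic acid in the 8% butter against 0.5% in the control, so about five times as much.

Taking your 1:2 ratio as oil to dry chitosan, the powder is about a third oil. In 100 g of product, 8 g of powder brings 2.7 g of oil and 1.6 g of α-linolenic acid. The 92 g of butter adds about 75 g of fat and 0.38 g of α-linolenic acid. That makes about 2 g in 78 g of fat, provided the extraction opens the capsules. If you meant two parts of chitosan solution, the powder would be about 90% oil and the figure nearer 5.7%.

Would the hot air oxidise enough oil to matter? Evaporation keeps the droplets well below the inlet temperature, and they dry in seconds, generally staying at or below the 90 °C outlet. That may generate some peroxides, but consumes very little of the fatty acid. Even a generous 5% loss would only take 2.5% to about 2.4%, so the enrichment will be obvious by GC.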